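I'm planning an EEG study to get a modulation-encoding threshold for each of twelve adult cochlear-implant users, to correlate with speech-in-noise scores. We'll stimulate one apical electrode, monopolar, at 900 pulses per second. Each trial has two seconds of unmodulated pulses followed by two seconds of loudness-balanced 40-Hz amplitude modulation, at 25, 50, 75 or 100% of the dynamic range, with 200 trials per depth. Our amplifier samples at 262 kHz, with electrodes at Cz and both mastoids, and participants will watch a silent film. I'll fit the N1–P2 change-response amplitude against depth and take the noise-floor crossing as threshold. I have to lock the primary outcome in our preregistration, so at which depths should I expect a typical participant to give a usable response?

Your shallowest modulation spans a quarter of the dynamic range. Implant users can commonly hear slow modulation spanning just a few percent to perhaps a tenth of that range at comfortable levels, so all four depths should be audible. Audibility, however, does not guarantee a measurable cortical response.

Consider the noise first. With background EEG of 10 to 15 microvolts, averaging 200 trials leaves around 0.7 to 1 microvolt, somewhat less after filtering. A peak-to-peak measure needs roughly two microvolts to be convincing. Sound starting from silence might give five to ten, but a change within ongoing stimulation usually gives a fraction of that.

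Here the electrode stays the same, and loudness balancing deliberately removes the level cue. Largely the same neurons keep firing, after two seconds of adaptation, with only their temporal pattern altered. I would estimate one to two microvolts at full depth and less than one at the shallower settings. That puts even your strongest condition near the detection limit.

Stimulation artefact is much larger, but your sampling rate resolves individual pulses for blanking, and low-pass filtering separates most 40 Hz residue from the slow N1–P2. The silent film is also reasonable, since it keeps people awake. Neither is the main obstacle. The difficulty is that a fitted crossing needs about three points clearly above noise. By contrast, the sustained 40 Hz response draws on 400 seconds per depth in a narrow frequency band, where noise can fall to tens of nanovolts.

I expect a typical participant to give a usable change response at 100% at best, occasionally at 75%, and not at 25 or 50%, so I would not register that threshold. Register the 40 Hz steady-state threshold from the same recordings, using the contralateral mastoid, provided a brief pilot shows neural phase delay after blanking. I am moderately confident in this forecast, since the amplitudes are estimates.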